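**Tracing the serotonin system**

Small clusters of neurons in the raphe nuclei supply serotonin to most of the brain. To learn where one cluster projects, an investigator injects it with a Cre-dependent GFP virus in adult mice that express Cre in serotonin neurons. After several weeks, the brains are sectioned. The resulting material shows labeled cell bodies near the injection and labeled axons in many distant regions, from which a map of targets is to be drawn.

The customary approach is to verify the cell bodies and then accept every fluorescent axon, but this overlooks expression without Cre. Both lox-stop-lox and FLEX vectors leak, and up to about a tenth of labeled ascending axons may be non-serotonergic despite a convincing injection site. The proportion varies among animals and is poorly established for FLEX, so it must be measured in each preparation.

Every terminal field is therefore stained simultaneously for GFP, serotonin and the serotonin transporter (SERT). An axon is confirmed when either identity marker traces its course through a confocal stack, and only fields with confirmed axons are mapped. For each region and animal, the calculation is:

Specificity = colabeled GFP axon length ÷ total GFP axon length

Fibers bearing only GFP are reported apart, as some may be weakly stained serotonin axons. Sparse or surprising projections probably benefit most from this scrutiny, because a few stray neurons could account for them entirely. In mice younger than about two weeks, SERT also occurs outside the raphe and cannot establish identity.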